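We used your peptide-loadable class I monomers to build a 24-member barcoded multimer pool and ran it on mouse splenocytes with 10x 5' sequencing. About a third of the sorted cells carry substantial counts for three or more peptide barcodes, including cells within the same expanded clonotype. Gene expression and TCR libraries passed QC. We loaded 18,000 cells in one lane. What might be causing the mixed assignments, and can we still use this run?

The run is probably usable. Mixed barcodes within a clonotype most often reflect reagent background, and the count patterns should separate the causes:

1. Free or aggregated multimer. Ambient barcodes also appear in empty droplets, while aggregates give very high counts for many barcodes. Next time, spin reagents before pooling, titrate and wash three times.
2. Sticky cells. Look for high mitochondrial reads or B cell and myeloid transcripts. Add Fc block, a viability dye and a dump channel.
3. Cross-loading during pooling. Recurring barcode combinations across unrelated clonotypes suggest free peptide or monomer moving between reagents. Remove excess peptide, block each multimer with biotin and pool just before staining. A single promiscuous barcode suggests poor loading. If your monomers are stabilised with TAPBPR, short loading, particularly of H-2Dd, can leave bound chaperone that survives washing and could swap peptides within the pool. Load with a tenfold molar excess of peptide overnight at 4°C, wash each multimer on a 100 kDa filter, and pool only those with no TAPBPR band on SDS-PAGE.
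4. Doublets. Expect roughly 8% at that loading on standard chips, too few to explain a third. Look for two TCR beta chains.

To rescue the data, remove doublets and damaged or non-T cells, then estimate each barcode's background from empty droplets and any negative control multimers. Assign specificity by clonotype, starting with a requirement that one barcode clearly dominates in about 70% of cells. Leave ambiguous singletons unassigned.

A consistent pair of related peptides within one clonotype could be real cross-reactivity. Confirm important calls with individual tetramers or by expressing the TCR, particularly if you suspect cross-loading, which filtering cannot reliably undo.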